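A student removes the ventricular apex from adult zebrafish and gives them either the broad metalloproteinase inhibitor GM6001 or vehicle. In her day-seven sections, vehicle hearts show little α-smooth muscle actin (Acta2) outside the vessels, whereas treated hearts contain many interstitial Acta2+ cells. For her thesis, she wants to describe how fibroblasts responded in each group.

**1. Did fibroblasts stay inactive in vehicle hearts?**

Sparse staining cannot show that. After resection, zebrafish fibroblasts activate, inducing postnb and fn1a/b, without detectably inducing acta2.

**2. Can she call the extra cells "myofibroblast-like"?**

No. Under GM6001, such cells lack a col1a2 fibroblast reporter, although the evidence covers only one reporter and the first week. She should report "more interstitial Acta2+ cells of undetermined identity".

**3. What should she measure?**

She should assess fibroblast abundance and postnb and fn1a/b within fibroblasts. In co-stained reporter hearts, dividing double-positive cells by all interstitial Acta2+ cells checks the fibroblast share.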